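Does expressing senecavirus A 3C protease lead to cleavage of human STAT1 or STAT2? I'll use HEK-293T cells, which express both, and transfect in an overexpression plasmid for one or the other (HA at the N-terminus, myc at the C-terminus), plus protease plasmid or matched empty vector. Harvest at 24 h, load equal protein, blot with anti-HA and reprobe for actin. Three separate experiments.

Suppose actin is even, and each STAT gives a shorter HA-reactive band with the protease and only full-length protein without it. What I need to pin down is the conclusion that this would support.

Anti-HA detects only species retaining the N-terminus, so a shorter band represents a STAT missing its C-terminal portion. Transfection reagent, plasmid load, lysis and blotting are shared with the empty-vector control and cannot alone explain a protease-dependent band.

The tags deserve a look because they are themselves peptides that could be cut. Cutting within HA would erase the signal, while clipping myc or its linker would remove only roughly 1–3 kDa, barely resolvable on proteins of about 90 and 113 kDa. A clearly separated fragment therefore places the cut within STAT.

Endogenous STATs could compete for protease, but they are probably outnumbered in transfected cells, and competition could only reduce cleavage. It could not create the band.

The protease could also stress cells and activate host enzymes such as caspases, or keep working after lysis. The former limits any claim of direct action, while the latter should be minor with prompt, cold handling and denaturation.

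The result supports the conclusion that expressing senecavirus A 3C leads to cleavage of both tagged human STAT1 and STAT2 in HEK-293T cells, leaving N-terminal fragments. It does not establish that 3C makes the cuts itself, where exactly they lie, or that they occur during infection.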